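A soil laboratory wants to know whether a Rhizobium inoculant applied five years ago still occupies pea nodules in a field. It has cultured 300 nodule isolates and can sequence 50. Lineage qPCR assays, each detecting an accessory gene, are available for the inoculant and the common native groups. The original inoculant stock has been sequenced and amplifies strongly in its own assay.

A signal arises when an isolate carries the assayed gene, which descendants can lose while otherwise barely changing. Negatives are therefore a mixture of native strains and any inoculant descendants lacking the marker, and discarding them loses both.

To separate them, subtract only identifiable natives. Assay their lineages, commonest first, with Ct cutoffs just above known positives, checked against known negatives at matched DNA input. Missed descendants collect in the unassigned remainder. Confirm its species, sequence it alongside some positives, and match by genome-wide distance. This also tests whether your marker is actually being lost.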